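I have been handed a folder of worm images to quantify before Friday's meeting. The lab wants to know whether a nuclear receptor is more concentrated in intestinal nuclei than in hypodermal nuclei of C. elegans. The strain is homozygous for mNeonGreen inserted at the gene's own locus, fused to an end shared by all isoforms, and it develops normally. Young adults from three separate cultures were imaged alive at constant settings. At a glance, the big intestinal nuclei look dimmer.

I first need to decide whether dimmer can mean less protein here. Had these been immunostained animals, I would hesitate. An antibody can pick out precisely the right cells and still understain one type, perhaps because its epitope is less accessible there. I would then want an independent antibody to reproduce the order before believing it.

These worms were alive, however, and the light comes from a tag on the endogenous protein itself. No antibody has to reach anything. Nor is this a reporter made separately under another promoter, whose brightness would say little about my receptor. The ordinary measurement suits the question.

I will outline nuclei in the transmitted-light channel, check for saturation and take mean green intensity minus local background. I will compare nuclei at similar depths and keep autofluorescent gut granules out of the outlines. Each worm gives one intestinal-to-hypodermal ratio, which I will summarize by culture. If the ratios are consistently below one, I will report a lower concentration of the tagged receptor in intestinal nuclei.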